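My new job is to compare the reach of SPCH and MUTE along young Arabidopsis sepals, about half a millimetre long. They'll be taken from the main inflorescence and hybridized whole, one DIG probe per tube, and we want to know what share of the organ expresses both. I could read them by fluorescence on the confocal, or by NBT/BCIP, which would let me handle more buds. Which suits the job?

With one probe per tube I don't need two colours, so the quicker stain is tempting. But my answer depends on where each pattern peters out. If a method drops the sparse end of a pattern, it drops it in every specimen, and more specimens just make a biased answer more precise.

In leaf primordia, NBT/BCIP can miss solitary SPCH cells outside the strong basal zone, probably because it detects less. The domain comes out truncated and the overlap with MUTE understated. Sepals also make stomata from dispersed precursors, so I suspect I could underestimate the shared region here, though I can't assume the same layout or the same loss.

I'll go with tyramide-amplified fluorescence. After quenching and blocking, I'll use anti-DIG, a peroxidase secondary and Alexa Fluor 488 tyramide, adjusting the reaction until sense-probed sepals are blank. Two days in ClearSee with 1% Calcofluor White should give me cell outlines for stacks of the entire organ. A small matched NBT/BCIP set will test the suspicion: if it's right, fluorescent epidermal cells should turn up in regions that the colour leaves bare. I'll calculate the shared fraction from the fluorescent cell positions.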